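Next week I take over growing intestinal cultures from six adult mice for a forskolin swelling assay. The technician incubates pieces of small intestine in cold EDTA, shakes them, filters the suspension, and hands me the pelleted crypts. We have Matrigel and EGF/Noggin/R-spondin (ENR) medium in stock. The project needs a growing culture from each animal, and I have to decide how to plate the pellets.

The standard move is to mix the pellet straight into Matrigel, and its weakness is that cells never get to attach on a surface before being enclosed. That matters when fetal-like spheroids are wanted from a collagenase/dispase digest of the adult wall left after crypt release. Direct embedding of that material fails for roughly two mice in three. There I would seed in liquid medium onto set gel, allow an hour for attachment, and then cover with more gel.

My pellets, however, are crypts released by EDTA. They contain active stem cells and readily form organoids when embedded directly, so the extra step has no job to do here.

I'll count the crypts, resuspend them in cold Matrigel, plate ordinary domes, and let those set at 37°C. Then I'll add ENR and refresh it every two or three days. R-spondin stays in throughout, because these organoids depend on it. If one culture struggles, I'll look at crypt quality and the medium. Once the organoids are budding, I'll passage them for the swelling assay.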